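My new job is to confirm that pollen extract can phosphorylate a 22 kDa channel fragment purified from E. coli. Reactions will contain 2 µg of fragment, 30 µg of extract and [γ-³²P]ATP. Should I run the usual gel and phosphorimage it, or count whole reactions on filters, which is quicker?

My substrate comes from a standard host, and hosts can leave marks that get attributed to the experiment. Bacterially made fragments can already bear phosphate, probably added by the host, and on Phos-tag that would pass for extract activity.

For that to happen, the readout must see old and new phosphate alike. Mine sees only radioactivity, which the fragment first meets in my reaction. Occupied sites might dim the band, but they cannot create one, so a positive result stands.

I will take the gel, since filters would also count labelled pollen proteins. I will use the fragment as purified, include the routine extract-only and fragment-only lanes, and look for a labelled 22 kDa band that requires both.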